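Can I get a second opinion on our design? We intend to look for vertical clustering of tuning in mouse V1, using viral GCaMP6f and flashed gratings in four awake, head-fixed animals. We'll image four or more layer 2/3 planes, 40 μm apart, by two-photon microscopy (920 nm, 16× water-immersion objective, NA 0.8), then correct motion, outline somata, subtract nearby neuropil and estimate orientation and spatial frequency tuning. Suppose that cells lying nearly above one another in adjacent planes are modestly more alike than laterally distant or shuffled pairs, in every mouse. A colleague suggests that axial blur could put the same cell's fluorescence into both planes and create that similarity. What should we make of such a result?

Your colleague's mechanism depends on how far the optics stretch a cell. At 920 nm and NA 0.8, the axial focus is roughly 3–5 µm thick, perhaps 6–10 µm once an underfilled objective, the cranial window and the tissue have degraded it. A soma is about 10–15 µm across. Even one midway between planes has its edges more than 10 µm from either focus, where two-photon excitation is weak, and one centred in a plane is over 30 µm from the next. Duplicating somata would take blur of a few tens of micrometres, which should be obvious in the images. Head fixation still allows axial movement that lateral correction cannot remove, but this is usually only a few micrometres.

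The label has a side effect too, because viral GCaMP6f fills processes as well as somata. A lower cell's apical dendrite can pass beside an upper cell and carry its tuning there without any blur. However, a dendrite roughly 1–2 µm wide occupies only a few percent of a somatic outline, and only in the pairs where it overlaps. It could matter for an occasional dim cell, but is unlikely to shift the population in every mouse. The remaining neuropil averages many cells, is weakly tuned and is largely removed by your subtraction. It would need its own local tuning structure to favour vertical neighbours substantially.

I would read the result as real, modest local clustering of tuning that extends across depth in layer 2/3. Axial blur is an unlikely explanation at 40 µm spacing, and the design is sound. For your colleague, a fine z-stack showing separate somata, and confirmation that the effect survives dropping any pairs with near-identical event trains, should settle it. I would stop short of claiming columns, since that requires similarity to persist further vertically than it does laterally.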